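If you edit bacteria by mating, you would suppose that extra donors can only help. However, standard delivery plasmids lack the gene that tells donors to stop, so recipients are engaged again and again, and can die. You may finish with fewer edited cells.

People growing lung organoids meet something similar. They withdraw growth signals and add an inhibitor to obtain gas-exchanging cells. The markers look splendid, but the organoids can become unhealthy and hard to separate, and we don't know why. What these cases share is a pattern, in which the strongest push gives less usable material.

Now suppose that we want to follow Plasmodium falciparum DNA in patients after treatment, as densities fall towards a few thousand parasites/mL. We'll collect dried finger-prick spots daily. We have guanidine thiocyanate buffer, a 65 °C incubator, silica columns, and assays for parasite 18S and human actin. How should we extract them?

With so little target, you'll want to extract as long as possible, and that is just how people overrun an optimum. Lysis time is our donor dose. Actin is our splendid marker, and parasite DNA is our harvest of live cells. Lose it, and the treatment seems to clear parasites sooner than it does.

And we can lose it. A night in this buffer at 65 °C can leave low-density parasite DNA undetectable while human DNA recovery gets better. The mechanism is unknown, so we have no protective gene to add, and must control time. Give every spot one hour with shaking, and purify immediately. Put a weak parasite-positive spot in each batch, and let its 18S result, never actin alone, tell you whether extraction worked.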